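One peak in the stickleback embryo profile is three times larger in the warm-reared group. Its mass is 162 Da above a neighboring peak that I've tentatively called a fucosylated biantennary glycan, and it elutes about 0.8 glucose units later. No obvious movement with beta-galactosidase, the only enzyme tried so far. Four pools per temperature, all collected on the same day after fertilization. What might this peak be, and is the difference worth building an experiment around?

My best bet is your neighboring glycan with one extra galactose, since 162 Da means a hexose and 0.8 glucose units fits. It could resist digestion because it is alpha-linked, sits next to an antennary fucose, or is linked beta1-4 to another galactose. In zebrafish eggs, that Galβ1-4Gal cap resists bovine testis galactosidase and blocks alpha1-3/4 fucosidase, though stickleback may differ. An extra mannose on a hybrid glycan is also possible while the neighbor's identity is tentative.

First repeat the digest with a galactosylated standard to prove the enzyme works on ordinary antennae. Then try coffee bean alpha-galactosidase, bovine testis beta-galactosidase with and without an alpha1-3/4 fucosidase, and jack bean mannosidase on separate portions. If nothing moves it, beta-galactose is still possible, so get MS/MS on both peaks. An antenna fragment with two hexoses, one HexNAc and one fucose would support a cap, without establishing its linkage.

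A threefold change is worth pursuing if it holds across the four pools, but warm-reared embryos develop faster, so sampling on the same day means you compared different stages as well as temperatures. That alone could explain it.

Before building anything larger, split at least four clutches between the temperatures and collect at two or three matching morphological stages, ideally with replicate dishes. Track the ratio of this peak to its neighbor as well as its percentage of total area. If the difference persists at matched stages, you have a temperature effect worth a full experiment. If it vanishes, you've probably found a developmental marker.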